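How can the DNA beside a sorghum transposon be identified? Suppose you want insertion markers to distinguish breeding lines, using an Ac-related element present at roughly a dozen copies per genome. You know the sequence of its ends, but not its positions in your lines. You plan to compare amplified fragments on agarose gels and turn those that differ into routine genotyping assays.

Start with a two-round PCR using a tailed element primer and a degenerate walker, and include single-primer controls. With Ac in maize, this gives true junctions without the extra oligos and handling of ligation or nesting. Its specificity in sorghum is not established, so let the controls and a few sequences decide.

1. Design a primer that points out of the element and anneals at 72°C. Add a 19-base tail to its 5' end.
2. Make several walkers, each with the identical tail, then ten degenerate bases, then a six-base palindrome at the 3' end. Test them in separate reactions.
3. Prepare three tubes containing 30–40 ng sorghum DNA. Give one 0.2 µM element primer, another 0.3–0.5 µM walker, and the third both.
4. Perform about 20 linear cycles with annealing at 72°C to copy the flanks. Follow with one to three cycles annealing at 55–65°C, during which the walker can bind.
5. Dilute every tube 20- to 30-fold into fresh mix containing 0.4 µM tail primer. Amplify for 23–29 cycles with annealing and extension at 70–72°C.
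6. Compare the three products on a gel, disregarding faint smears in the controls.

If the walker produces bands by itself, the first things to try are fewer permissive cycles or a different walker. If the element primer does so, clone and sequence those bands before replacing it, because closely spaced inverted copies can produce them as well as mispriming. Should the reads reveal a match to an unrelated locus, restricting the walker will not exclude it, so try a redesigned or nested element primer.

If bands appear only with both primers, clone and sequence a few. When the expected element sequence runs past the primer and into sorghum flank, keep the two-round protocol and design your markers from the junctions that differ between lines.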